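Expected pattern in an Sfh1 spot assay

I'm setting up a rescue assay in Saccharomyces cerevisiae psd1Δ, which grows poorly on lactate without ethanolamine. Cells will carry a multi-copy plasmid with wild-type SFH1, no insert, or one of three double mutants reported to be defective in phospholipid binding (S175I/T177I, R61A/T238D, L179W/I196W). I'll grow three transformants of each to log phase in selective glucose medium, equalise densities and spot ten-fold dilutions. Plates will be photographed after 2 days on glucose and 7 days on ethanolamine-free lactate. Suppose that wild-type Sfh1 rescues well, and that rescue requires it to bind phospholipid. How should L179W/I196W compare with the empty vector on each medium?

I start with what each plate demands. On glucose, psd1Δ cells can ferment, and Psd2 supplies enough phosphatidylethanolamine for growth. On lactate without ethanolamine they must respire, so the mitochondrial shortage of that lipid becomes limiting. If rescue requires Sfh1 to bind phospholipid, a protein that cannot bind should add nothing.

I wonder whether L179W/I196W might retain enough binding to rescue from a multi-copy plasmid. Overexpression can compensate for a mild defect, and seven days gives slow growth time to show. But two bulky tryptophans in the lipid-binding cavity should obstruct acyl chains whatever the headgroup, making this a more general block than changing headgroup contacts. It would have to retain a good share of normal activity to look like wild type, which seems unlikely.

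I also consider whether the substitutions could destabilise the protein. That would give the same failure to rescue, so it would not change my prediction, although I would want an immunoblot before attributing the failure specifically to binding. Nor do I see a reason for an inactive Sfh1 to be toxic enough to slow growth noticeably.

I therefore expect L179W/I196W to look like the empty vector on both media. After two days on glucose, both should grow well through a similar range of dilutions. After seven days on ethanolamine-free lactate, both should grow poorly, with faint growth mostly in the densest spots, while wild-type SFH1 supports clear growth further down the series.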